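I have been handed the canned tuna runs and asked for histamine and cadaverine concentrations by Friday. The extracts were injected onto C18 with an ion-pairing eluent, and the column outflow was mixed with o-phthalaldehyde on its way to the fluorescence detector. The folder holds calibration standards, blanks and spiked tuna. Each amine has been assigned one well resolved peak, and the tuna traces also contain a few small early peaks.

Could those early peaks be histamine too? That would concern me if it had been labelled with 1-pyrenesulfonyl chloride before injection, when it can separate into three doubly labelled products whose areas need adding. Here, though, the amines pass through the column unlabelled and only meet the reagent afterwards, so the column has no labelled isomers to separate. I will integrate the single assigned peak for each amine, read its concentration from the calibration line and check the blanks and spike recoveries as usual. The early peaks stay out of the calculation.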